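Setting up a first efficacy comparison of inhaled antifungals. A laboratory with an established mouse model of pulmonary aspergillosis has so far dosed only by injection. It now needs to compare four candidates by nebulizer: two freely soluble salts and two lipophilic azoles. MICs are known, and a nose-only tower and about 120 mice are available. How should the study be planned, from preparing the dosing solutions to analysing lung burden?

I would compare all four at one matched lung dose, after a pharmacokinetic pilot, because solutions and suspensions nebulize very differently.

1. Dissolve the salts in saline, adjusting to near isotonicity and pH 5 to 7.4. Mill the azoles into fine suspensions in saline with 0.02 to 0.1% polysorbate 80. Cyclodextrin is a fallback, but can speed lung clearance. Avoid putting all four in 10% DMSO for uniformity. It may blunt efficacy at high doses, which vehicle controls cannot reveal, though this is uncertain for antifungals.
2. Measure each aerosol at the ports, aiming for an aerodynamic diameter of 1 to 3 µm. Inhaled dose is concentration times minute volume (about 25 mL/min) times duration, with roughly 10% reaching the lungs.
3. Use 36 mice for tolerability and lung levels, three per compound at three times. Choose the dose and interval against the MICs.
4. Randomize 70 infected mice, ten each, to the four candidates, both vehicles and your injected positive control. Reserve 14 for baseline burden and losses. If the azoles end up needing DMSO, use nine per group and add one salt in that vehicle too. If its benefit changes, rank only within each vehicle.
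5. Acclimatize mice to the tubes for three days beforehand. Keep your established infection and treatment schedule, with 20 to 30 minute exposures, and harvest before controls reach humane endpoints.
6. Measure burden blind by qPCR, supported by galactomannan, since residual drug can suppress colony counts. Analyse log burden by ANOVA with corrected comparisons against each candidate's own vehicle.

Report burden alongside lung exposure relative to MIC, then take the best two into a dose response study.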